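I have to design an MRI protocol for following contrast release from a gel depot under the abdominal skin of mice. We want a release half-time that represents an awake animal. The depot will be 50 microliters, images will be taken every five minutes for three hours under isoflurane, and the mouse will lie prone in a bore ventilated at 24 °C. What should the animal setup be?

The quantity I'm after depends on temperature at one spot near the surface, while routine monitoring reports temperature deep inside. Those can separate widely when a body gives off heat all over and is resupplied at a single place. The supply point has to rise above the interior until enough heat flows through it.

If I simply warmed the bed, the depot would sit right in that incoming flow. Diffusion and local blood flow would both tend to increase, so I'd probably report a half-time that is too short. How much depends on the gel, and on how much cooler the depot is than the skin surface.

Awake trunk skin is near 36.5 °C. A conventional cradle maintaining normal rectal temperature can instead give a noxious 44–47 °C at the belly, with the back around 35 °C, so moving the depot wouldn't fully solve this either. I'll use a grid support in a chamber whose floor and shell are heated separately, with air at about 36 °C. After calibrating thin fiber-optic probes inside the magnet, I'll put them on the skin above the pipes, at the depot and on the back. I'll start collecting release curves once those and the rectal probe all hold within 0.5 °C of target.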